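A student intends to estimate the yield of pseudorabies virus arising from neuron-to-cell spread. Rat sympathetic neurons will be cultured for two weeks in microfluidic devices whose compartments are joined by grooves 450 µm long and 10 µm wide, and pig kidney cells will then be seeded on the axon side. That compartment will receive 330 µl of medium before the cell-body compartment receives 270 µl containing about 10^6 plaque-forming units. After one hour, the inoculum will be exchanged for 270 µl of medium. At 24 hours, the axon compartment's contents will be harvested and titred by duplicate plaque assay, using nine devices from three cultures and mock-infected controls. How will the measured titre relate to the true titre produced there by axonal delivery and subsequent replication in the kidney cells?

The titre should reflect virus delivered along axons and then amplified in the kidney cells. The main thing that could undo this is inoculum leaking through the grooves, since virions are far smaller than a 10 µm channel and even a few could multiply in permissive cells.

The design works against that. The axon compartment is filled first and holds 60 µl more, so fluid flows towards the cell bodies, and the difference is restored when the inoculum is removed. A virion diffuses only roughly 0.1 mm in an hour, against a groove length of 0.45 mm, and would need many hours to cross even in still fluid. The narrow grooves have high resistance, so the pressure difference decays slowly and also opposes the passage of progeny released later. In properly sealed devices, leakage should be negligible.

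The measured titre should therefore match the true yield within ordinary plaque-assay error, roughly tens of percent, with no important systematic inflation. It is a sound estimate of the combined result of axonal delivery and kidney-cell replication at 24 hours.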